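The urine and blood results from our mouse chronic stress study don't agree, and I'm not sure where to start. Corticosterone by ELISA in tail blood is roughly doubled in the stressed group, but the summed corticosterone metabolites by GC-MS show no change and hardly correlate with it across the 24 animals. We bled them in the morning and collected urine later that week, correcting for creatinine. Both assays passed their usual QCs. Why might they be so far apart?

Most likely both assays are right and are measuring different things. Morning blood captures a few minutes near the circadian trough, whereas urine integrates hours. Doubling that low value may barely change daily output. Stressed mice can also react more strongly to handling, which raises corticosterone within two to three minutes.

Start by plotting blood values against bleed order and time from first touching the cage. An upward trend points to handling. Then repeat morning and lights-off bleeds, each within two minutes, with urine collected the day before. A raised trough with an unchanged or lower peak would explain your results.

Next, consider the urine. Mice excrete much of their corticosterone in faeces, and a human-derived panel can miss major mouse metabolites, so check what your sum includes. Metabolic cages can stress controls enough to erase a difference, and the effect may have faded if the stressor had ended. Creatinine adds noise too, so compare it between groups and use timed output if available.

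ELISA cross-reactivity or matrix effects are less likely, but can pass routine QCs. LC-MS/MS on about eight leftover samples spanning the range would settle that.

If they still disagree, use 24-hour home-cage faeces with a mouse-validated metabolite assay, supported by adrenal and thymus weights, to judge sustained exposure.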